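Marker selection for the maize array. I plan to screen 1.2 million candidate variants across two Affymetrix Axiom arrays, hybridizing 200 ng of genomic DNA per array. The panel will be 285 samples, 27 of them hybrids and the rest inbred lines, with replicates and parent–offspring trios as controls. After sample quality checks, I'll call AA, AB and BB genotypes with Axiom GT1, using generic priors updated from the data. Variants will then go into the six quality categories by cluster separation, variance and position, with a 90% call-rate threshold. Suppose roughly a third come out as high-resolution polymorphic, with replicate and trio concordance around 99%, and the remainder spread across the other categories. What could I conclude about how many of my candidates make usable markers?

Let's follow the DNA through. The 200 ng input is standard, and amplification, fragmentation, precipitation and staining should treat inbreds and hybrids alike. The probes and stringent washes do something extra: they discriminate against flanking mismatches and missing sequence, both common in maize. That produces weak signals that can resemble heterozygotes. Some of these markers will really fail, while others can be rescued by off-target variant calling.

Next we reach the software, which is not neutral either. Generic priors anticipate three clusters, including a populated heterozygous one. We have 258 inbreds and only 27 hybrids, so many good markers will show two homozygous clouds with few or no points between them. The caller can split a broad homozygous cloud, label part of it AB, or withhold calls. Updating from the data helps little when the middle cluster is nearly empty. About 29 no-calls breach our threshold, and a misplaced cluster can change the category without that many. With 90% of our panel inbred, this could affect a substantial share of candidates.

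Does 99% concordance reassure us? It supports the calls we kept, but says nothing about good markers we rejected.

We can conclude that roughly 400,000 candidates work under these settings, but that is probably a substantial underestimate of the usable number. Before selecting, we should recall the same intensity files with the inbred penalty applied to the inbreds only, run off-target variant calling, and reclassify. Cluster plots and trios can then verify the rescued markers, and only that reanalysis will give us the real yield.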